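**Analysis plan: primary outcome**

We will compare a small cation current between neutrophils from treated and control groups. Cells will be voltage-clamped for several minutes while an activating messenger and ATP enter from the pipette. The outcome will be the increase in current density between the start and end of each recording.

The usual first choice would be to substitute gluconate for chloride and count all growth as cationic. However, neutrophils' "swelling-activated" anion current builds over this same interval despite slight bath hypertonicity, and its gluconate-to-chloride permeability ratio is about 1:6.

Perforated patch avoids it but would exclude our messenger. We will therefore add 100 µM NPPB, whose inhibition is demonstrated in chloride and supported in gluconate only by routine use. After confirming that it preserves our cation current, we will analyse only recordings made with NPPB in gluconate at normal pipette ionic strength (154 mM).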